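Etched tooth enamel in a concentrated calcium phosphate bath gathers a disordered crust, even under a peptide coating that can guide proper regrowth. Spontaneous precipitation probably swamps the coating's influence. In slower-depositing artificial saliva, the same coating yields hard, aligned crystals.

In yeast, nicking DNA on both sides of a repeated gene can add copies. Yet two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks obstruct repair. The mechanisms differ, but in both cases the wanted result declines when the step producing it is forced too hard.

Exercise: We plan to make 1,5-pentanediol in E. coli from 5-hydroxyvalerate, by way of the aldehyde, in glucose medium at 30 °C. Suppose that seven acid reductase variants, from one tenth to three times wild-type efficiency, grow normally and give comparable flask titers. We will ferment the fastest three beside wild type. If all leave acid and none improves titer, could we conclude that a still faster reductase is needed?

Solution: Reductase activity corresponds to bath concentration or nick strength, and only its upper range would have been sampled. All four strains might lie beyond the peak. Aldehyde made faster than it is cleared can harm cells or return to acid, so the conclusion does not follow, and seeking more speed could lower titer further.

Unlike a disordered crust, which is recognisable under a microscope, leftover acid looks the same whether activity is too high or too low. Flasks may not distinguish these either, probably because their flux is lower.

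A much less efficient variant can be ordinary in flasks yet best in the fermenter, though that is not assured. Rank the seven using kcat and Km, and give the three slots to the best flask producer, the one-tenth variant and one filling the largest activity gap. Keep wild type, and sample diol, acid and biomass throughout. If the slow strain grows and converts better, test the overload explanation independently by lowering expression of a fast enzyme.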